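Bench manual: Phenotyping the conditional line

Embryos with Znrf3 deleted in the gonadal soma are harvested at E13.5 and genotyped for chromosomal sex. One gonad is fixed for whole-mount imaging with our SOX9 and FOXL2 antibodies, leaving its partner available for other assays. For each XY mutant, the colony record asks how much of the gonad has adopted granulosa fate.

1. Include PAX8 antibody. Znrf3 loss can expand supporting-like cells that mimic granulosa by expressing Foxl2 without Sox9, although this needs checking in our line.
2. Inspect the entire gonad. These cells seemingly reach the poles, so they survive exclusion of rete and interstitium.
3. Accept FOXL2-positive, SOX9-negative cells as granulosa candidates only when PAX8 stays within negative-control background, because the closest mimics express it faintly.
4. Enter their percentage of somatic cells as unconfirmed until the partner gonad undergoes single-cell RNA sequencing. The panel is untested, and no known marker is decisive.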